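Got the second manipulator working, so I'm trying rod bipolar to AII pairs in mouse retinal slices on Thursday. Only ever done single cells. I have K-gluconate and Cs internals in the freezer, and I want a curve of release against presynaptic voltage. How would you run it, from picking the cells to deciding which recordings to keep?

I'd voltage clamp both cells with Cs internal, since potassium currents would spoil the presynaptic steps. Check that it contains about 10 mM TEA, 4 mM MgATP, 0.4 mM GTP and 10 mM phosphocreatine, and keep presynaptic buffering fixed at around 1 mM BAPTA or EGTA. Cut 200 µm slices and use Ames or ACSF with 2 mM calcium. Add 100 µM picrotoxin, 50 µM TPMPA, 1 µM strychnine and 0.5 µM TTX, plus 2 to 5 µM L-AP4 to quieten other rod bipolars. Room temperature buys you longer recordings.

Find the AII first, at the inner edge of the inner nuclear layer, with a thick dendrite entering the plexiform layer. Then choose a rod bipolar almost directly above, against the outer plexiform layer, with an axon you can follow. Use 7 to 9 MΩ pipettes for the bipolar and 5 to 6 MΩ for the AII, with Alexa dye in both. Position both before sealing, and break into the bipolar last, because release often runs down within 10 to 15 minutes.

Hold both at −60 mV and test with a step to −10 mV. A connected pair gives a fast transient EPSC and a small sustained component. If there's nothing, keep the AII and try another bipolar. Then give 100 ms steps from −55 to −20 mV in 5 mV increments, shuffled and 15 to 20 seconds apart, repeating −20 mV every fourth sweep. Aim for three rounds, with hyperpolarising leak subtraction pulses. Plot EPSC peak and early charge, normalised to neighbouring references, against voltage corrected for junction potential. Expect release to begin around −50 to −45 mV.

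Keep pairs with a clear calcium current, AII series resistance below about 25 MΩ and stable within 20%, and less than 25% rundown across a complete round. Image afterwards to confirm terminals beside the ganglion cell layer and the AII's lobular appendages. One or two good pairs would be a successful Thursday.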